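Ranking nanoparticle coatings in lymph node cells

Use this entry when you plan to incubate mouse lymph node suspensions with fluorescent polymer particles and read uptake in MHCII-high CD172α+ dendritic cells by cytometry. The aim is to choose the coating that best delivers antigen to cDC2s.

1. Include CD115 and CX3CR1. In FLT3L marrow cultures, double-positive precursors can occupy half this gate, capturing more antigen than cDC2s but priming poorly. Lymph nodes may or may not share this mixture.
2. If double-positives are rare, verify staining on fresh marrow monocytes to exclude antibody failure, then gate normally.
3. If they are common, compare priming and survival with double-negative and unsplit cells, because uptake alone doesn't show useful delivery.
4. If they prime weakly, start by ranking coatings within CD115− CX3CR1− cells, so that another population's uptake cannot decide the winner.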